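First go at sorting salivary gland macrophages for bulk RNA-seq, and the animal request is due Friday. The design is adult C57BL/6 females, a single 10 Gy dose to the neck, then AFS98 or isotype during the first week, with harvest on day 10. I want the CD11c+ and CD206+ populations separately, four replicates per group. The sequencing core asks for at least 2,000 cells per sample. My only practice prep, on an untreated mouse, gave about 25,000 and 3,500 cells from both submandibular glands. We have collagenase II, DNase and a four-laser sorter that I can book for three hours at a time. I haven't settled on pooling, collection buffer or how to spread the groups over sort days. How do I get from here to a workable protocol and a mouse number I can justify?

I'd request 33 mice, provisionally pooling four per AFS98 replicate and two per isotype replicate. Budget each subset separately. AFS98 markedly depletes CD11c+ cells, while CD206+ cells may be relatively spared or heavily depleted, and this varies between labs. If 20% of your 3,500 CD206+ cells remain, four mice give 2,800, but at 5% you'd need at least twelve. If they're spared, CD11c+ cells could set the limit, at 1,250 per mouse with 5% remaining. Two isotype mice suffice if half remain after irradiation. That makes 24, plus six for a pilot (three per arm) and three spares. State that the pilot will fix pool sizes from absolute counts of each subset on your exact regimen, with IBA1 and CD206 sections to distinguish depletion from poor extraction. Add unirradiated controls only if you're asking about radiation itself.

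Remove lymph nodes and sublingual glands, mince, and shake for 30 to 45 minutes at 37°C in about 1 mg/ml collagenase II and 0.1 mg/ml DNase in HBSS with calcium. Then keep everything cold, filter at 70 µm and Fc block. Gate live CD45+ Ly6G− Siglec-F− CD64+ F4/80+ singlets, then CD11c against CD206.

Using a 100 µm nozzle, sort equal numbers directly into 350 µl RLT Plus with beta-mercaptoethanol, vortex and freeze on dry ice. If the core prefers direct lysis without extraction, use its buffer.

Book four sort days, each with one replicate per group in alternating order, and stagger irradiation so every harvest falls on day 10. Time the pilot sort, adding CD45 bead enrichment if three hours looks tight. If either subset is nearly absent after AFS98, sequence only the other from that arm rather than enlarging the pools.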